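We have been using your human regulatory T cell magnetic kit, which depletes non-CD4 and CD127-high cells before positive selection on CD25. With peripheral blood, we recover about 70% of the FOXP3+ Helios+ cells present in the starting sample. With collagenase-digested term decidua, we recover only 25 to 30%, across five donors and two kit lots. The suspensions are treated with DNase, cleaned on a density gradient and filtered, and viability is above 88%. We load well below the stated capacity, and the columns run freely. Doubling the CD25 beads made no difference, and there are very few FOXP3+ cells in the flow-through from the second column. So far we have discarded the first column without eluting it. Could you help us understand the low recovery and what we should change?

Your missing Tregs are most likely on the first column. With so few in the second flow-through and no gain from extra beads, CD25 capture is unlikely to be limiting. There are three causes to consider, likeliest first:

- The CD127 depletion is removing Tregs. This step is designed around blood, and some decidual Tregs express CD127, so they can be retained. The fix is an untouched CD4 enrichment without anti-CD127, followed by CD25 selection. Keep the current kit for blood.
- Tregs are being captured through nonspecific binding or attachment to macrophages, since small conjugates pass through filters. Add Fc block for 10 minutes before labelling, and use cold buffer with 0.5% BSA and 2 mM EDTA after washing out the DNase.
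- Cells are being lost in washes or left on the second column. Spin at 300 g for 10 minutes and elute twice, away from the magnet.

On your next run, take the first column off the magnet and flush it firmly with the plunger. Count this eluate, the input, the second flow-through and the final product. Stain each for viability, CD3, CD4, CD14, CD25, CD26, CD127, FOXP3 and Helios, and calculate absolute Treg numbers. Judge CD127 on an aliquot taken before adding the cocktail, which may block your staining antibody, ideally with blood alongside.

If the first eluate holds the missing cells and many input Tregs are CD127-positive, CD127 depletion is the likely cause. Confirm this by splitting one digest between the current kit and CD4 enrichment plus CD25 selection. CD3+ CD14+ events suggest conjugates instead, while fractions that do not add up to the input suggest handling losses.

Omitting CD127 depletion will admit more activated conventional T cells, which are common in decidua, so check purity as well as yield. If it is too low, flow sort the enriched CD4 cells as CD25-high CD26-low regardless of CD127, since CD26 mainly marks conventional cells. TIGIT can be a supporting marker, but do not exclude cells with it. This gate may not work equally well everywhere, so first check its purity and recovery of FOXP3+ Helios+ cells in a few of your donors. Please also treat your earlier isolates cautiously, as they may represent only a subset of decidual Tregs.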